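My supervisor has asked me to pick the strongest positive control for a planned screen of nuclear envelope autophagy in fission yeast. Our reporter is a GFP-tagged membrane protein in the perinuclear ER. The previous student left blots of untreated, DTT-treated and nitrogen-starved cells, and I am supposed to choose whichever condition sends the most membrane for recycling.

Free GFP bands arise when vacuolar proteases chew up a delivered fusion protein and spare its tag. DTT can inhibit those enzymes, so these blots might make me discard the better inducer.

I'll measure capture before digestion matters. That means treating fusion-defective *fsc1Δ* cells for equal times and counting membrane-containing autophagosomes per cell in electron micrographs, covering upwards of 50 cells per condition. Appearance won't prove that the membrane is nuclear envelope, so I'll also image our reporter entering vacuoles in wild-type cells. Those two readouts will determine my choice.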